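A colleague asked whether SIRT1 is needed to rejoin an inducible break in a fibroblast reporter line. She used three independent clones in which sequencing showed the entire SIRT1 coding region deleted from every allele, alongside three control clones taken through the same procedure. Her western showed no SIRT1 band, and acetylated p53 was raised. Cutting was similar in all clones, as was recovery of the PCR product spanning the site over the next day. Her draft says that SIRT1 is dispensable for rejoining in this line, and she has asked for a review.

Most people would start by comparing the repair curves and taking their agreement at face value, and here that is correct.

That reading becomes unsafe after a knockdown. A small surviving pool can supply a single break even when the western looks convincing, so unchanged repair means little until occupancy and a local substrate mark have been followed at the site. Her clones, however, lack the coding region on every allele. They have no SIRT1 to recruit, and chromatin immunoprecipitation to look for a remnant would add nothing. The review can follow the ordinary steps.

1. Normalize the product spanning the site to an uncut locus in each sample, to correct for DNA input. Divide by the same ratio in that clone's uninduced cells to get the intact fraction, F.

2. Calculate the fraction cut as 1 − F0, where F0 is the intact fraction when induction ends. Report these values so readers can see that the groups started with similar damage.

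3. At each later time, calculate the fraction rejoined as (Ft − F0) / (1 − F0). Plot the whole course, because a shared endpoint can conceal slower repair.

4. Average technical replicates within each clone, and treat the clones as the independent units.

5. Give the difference between genotypes with a confidence interval, which shows how large a defect the data exclude.

6. Match the claim to the assay. This PCR measures restoration of an amplifiable template, so the conclusion concerns rejoining and leaves junction accuracy untested.

Provided the interval excludes a defect large enough to matter, her conclusion stands. She can write that SIRT1 is not required for rejoining at this site in these cells.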